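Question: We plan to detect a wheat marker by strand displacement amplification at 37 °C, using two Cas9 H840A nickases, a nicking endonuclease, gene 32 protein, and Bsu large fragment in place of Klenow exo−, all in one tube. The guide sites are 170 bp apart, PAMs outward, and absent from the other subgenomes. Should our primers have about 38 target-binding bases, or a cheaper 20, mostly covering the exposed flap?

Best answer: Related gene copies are the usual headache in wheat, but your guide sites are specific to one subgenome. Notice instead that each polymerase travels toward DNA that another protein already occupies. When the occupant won't move, the copy ends early, and a primer can use only whatever part of its site was copied.

With Klenow, the far Cas9 apparently holds its ground, so first-round strands lack the far flap sequence. If Bsu behaves likewise, your cheaper primers would have about four bases to hold, in a duplex weakened by gene 32 protein. Copying would stay linear, and marker-positive plants would look negative.

Take the longer design. After the nicking-site tail, use 16 flap-binding bases, whose Tm needs little attention. Continue inward until the 3′ overhang alone has a predicted Tm above 50 °C, usually 15–25 bases. That threshold is empirical for Klenow, and stalling is only a suspicion for Bsu, so compare overhangs of 5, 15, 20 and 25 bases on known positive DNA.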